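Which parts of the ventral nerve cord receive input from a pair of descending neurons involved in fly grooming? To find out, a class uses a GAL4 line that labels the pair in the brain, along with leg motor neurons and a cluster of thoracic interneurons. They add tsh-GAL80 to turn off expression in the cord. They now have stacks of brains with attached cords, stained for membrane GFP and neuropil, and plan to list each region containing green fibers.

**1. What would a quick list of green regions get wrong?**

It could credit the descending pair with branches belonging to cord neurons. Although teashirt is widely expressed in the trunk, tsh-GAL80 need not silence every cell group there. Repression can work in one group and fail in the next, probably because their GAL4 and GAL80 levels differ. Motor neuron dendrites could then be reported as descending terminals in a leg neuropil. No general failure rate tells the class what to expect, so they must inspect their own genotype.

**2. How should the class decide which fibers belong to the pair?**

Above all, they should keep every cell type of the original line as a possible source until counterstained specimens show that it has no GFP. Each group needs its own evidence.

They should then search the full depth of each brain and cord for labeled somata, identifying them by position, neuropil landmarks and any available cell markers. Flies without GAL80 show them where to look.

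Next, they should trace any surviving cord neurons using their known single-cell anatomy. Motor neurons, for example, have dendrites in leg neuropil and axons leaving through leg nerves. A labeled soma still counts when its characteristic axon is too faint to see.

Only then should the leftover branches be provisionally assigned to the descending pair. Tangles that cannot be separated stay unassigned.

**3. What is needed before the list is final?**

They should confirm the arbor, particularly its endings, with an independent, narrower driver such as a split-GAL4. That line needs its own check for extra cells and may require a bright reporter. If labeled interneurons have unknown arbors or share the pair's tract, elimination is unreliable and the cleaner line must settle those regions. If the pair is verifiably labeled alone, the class can simply trace it.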